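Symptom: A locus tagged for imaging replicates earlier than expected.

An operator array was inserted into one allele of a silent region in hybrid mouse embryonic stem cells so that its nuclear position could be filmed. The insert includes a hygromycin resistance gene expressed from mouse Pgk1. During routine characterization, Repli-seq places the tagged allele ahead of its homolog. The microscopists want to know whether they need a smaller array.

Examine the marker before shrinking the array. Mouse PGK can advance a late domain on its own, probably through transcriptional elongation, and a smaller array would leave that cause in place.

1. Rule out a natural allelic difference. Using replicates and 50-kb bins, subtract the homolog's log2(early/late) from the tagged allele's, then subtract the equivalent parental value. Assess single bins and the domain mean.

2. If an advance remains, excise the marker or rebuild it with sequence-verified human PGK. This is the key repair, because the human promoter gives drug resistance while seldom disturbing timing in these cells.

3. Terminate the replacement transcript promptly and aim it away from long genes. Even human PGK can advance timing through a long transcript.

4. Insert the new marker without the array at the same position, and look for readthrough in both lines with allele-resolved nascent RNA sequencing.

No promoter is proven neutral everywhere. Suspect the array only when the marker alone causes no shift, and if the array raises transcription, retest it with the marker removed.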